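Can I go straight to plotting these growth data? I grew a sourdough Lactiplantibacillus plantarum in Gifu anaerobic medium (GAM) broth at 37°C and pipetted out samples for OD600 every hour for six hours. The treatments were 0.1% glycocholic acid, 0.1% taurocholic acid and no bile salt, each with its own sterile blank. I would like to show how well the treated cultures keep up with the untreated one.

Yes. Subtract the matching blanks, then plot 100 × treated OD600 / untreated OD600 against time, labelled as relative turbidity.

The salt that would make me hesitate is glycodeoxycholic acid. Limited evidence suggests that at 0.1% it can gradually solidify GAM cultures and stop you sampling, so six-hour assays use 0.05%. Yours is glycocholic acid, a different compound with a similar name. Both your salts are workable at 0.1%, as is taurodeoxycholic acid despite its deoxycholate core. You have no reason to repeat anything at a lower dose.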